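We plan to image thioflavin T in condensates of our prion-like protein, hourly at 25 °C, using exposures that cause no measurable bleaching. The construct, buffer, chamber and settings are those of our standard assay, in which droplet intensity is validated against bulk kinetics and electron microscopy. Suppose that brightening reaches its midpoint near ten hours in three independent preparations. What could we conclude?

Photobleaching is the obvious concern, but your exposures rule it out.

More relevant is that you are timing a structural change from the look of objects that already glow. This fails when appearance and structure don't move together: some condensates stay round and seem equally bright while the sample makes amyloid, so imaging misses the event. For that to mislead you, your droplets' intensity would have to part company with the bulk curve. Your validation shows that the two agree for this very construct under these conditions, and that fibrils accompany the rise.

You could therefore conclude that amyloid forms with a fluorescence half-time of about ten hours. Run the imaging as planned, and report the mean and spread of the three midpoints.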